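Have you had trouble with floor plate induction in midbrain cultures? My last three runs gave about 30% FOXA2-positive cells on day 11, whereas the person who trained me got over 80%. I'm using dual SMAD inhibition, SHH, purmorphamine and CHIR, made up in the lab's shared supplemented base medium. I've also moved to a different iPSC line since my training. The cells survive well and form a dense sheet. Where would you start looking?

My best bet is that the new line needs different patterning doses, but check the shared medium first because that takes minutes.

1. Lines differ in their SHH and WNT responses, and low FOXA2 usually means too little ventralisation. Start SHH on day 0 or 1, and try 300 to 500 ng/ml of an N-terminally modified form with 1 to 2 µM purmorphamine. Test CHIR at your usual dose and about 30% either side.
2. The shared medium may contain B27 with vitamin A, which can disturb midbrain patterning. Make your own with vitamin A-free B27.
3. Your SHH or purmorphamine may have lost potency. Use fresh aliquots, and add purmorphamine to warm medium because it precipitates easily.
4. The sheet is normal, but crowded cells exhaust their medium. Match your trainer's seeding density and feed daily.

To separate these, run both lines in shared and fresh medium, with the dose series alongside. If only the new line fails, it needs optimising. If fresh medium rescues it, blame the shared bottle. If everything fails, suspect the factors or staining.

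On day 11, stain for FOXA2, LMX1A, OTX2 and PAX6. Abundant PAX6 suggests weak SHH signalling, while loss of OTX2 suggests too much CHIR. If titration fails, try 0.5 to 1 µM SAG instead of purmorphamine, or another clone.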